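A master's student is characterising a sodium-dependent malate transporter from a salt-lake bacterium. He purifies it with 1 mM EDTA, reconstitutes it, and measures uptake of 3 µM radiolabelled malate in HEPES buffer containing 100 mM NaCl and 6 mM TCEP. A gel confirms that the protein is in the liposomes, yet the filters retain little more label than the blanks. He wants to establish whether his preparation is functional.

**Question 1. Why is it too early to call the protein inactive?**

TCEP at this level could by itself bring uptake down to background. It has three flexible carboxylate arms, and a dicarboxylate site may accept two while the remainder faces solvent. Here it exceeds malate 2,000-fold. For competition, the fraction of activity left is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. If S equalled Km and Ki were a hypothetical 0.3 mM, about a tenth would remain.

**Question 2. How should he choose a better buffer?**

He should list everything with two or more acidic groups, including purification carryover. That flags TCEP and EDTA, although not every polycarboxylate binds and EDTA is the weaker suspect. The most valuable change is to drop the reductant, or substitute β-mercaptoethanol or no more than 0.5 mM TCEP. He should then titrate each suspect alongside additive-free and protein-free controls at identical final pH, sodium and potassium, accepting only concentrations that preserve the initial rate. This check matters because the guidance derives from one transporter.

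**Question 3. How can he find out why an additive inhibits?**

To test for redox effects, he should try 6 mM β-mercaptoethanol and, if available, an active cysteine-free variant.

To test binding, he should measure melting temperatures with about 10 mM neutralised compound, using a known substrate as the positive control. About 50 mM sodium is suitable, since very low sodium or high salt can hide shifts. TCEP raises the background of the dye CPM, so he needs protein-free blanks and may need 8 µg protein per 50 µl. A much smaller shift in a folded binding-site mutant points to the substrate site. Shifts may require 100 times Km and do not measure affinity.

Finally, TCEP's binding mode is unknown, and its inhibition can be steeper than competition predicts. He should exclude acidification and see whether extra malate restores uptake before calling it competitive.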